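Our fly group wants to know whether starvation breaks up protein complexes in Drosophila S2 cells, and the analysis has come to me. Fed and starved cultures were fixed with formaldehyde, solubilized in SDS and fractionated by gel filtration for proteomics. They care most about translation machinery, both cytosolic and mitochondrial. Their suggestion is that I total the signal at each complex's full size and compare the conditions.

Those totals mean little unless fixation held each complex together through SDS. In human cells, heavy fixation can preserve eIF3 yet leave small mitoribosomal proteins and most of matrix-facing Complex I running as monomers. I don't know whether flies behave alike, so I will first examine known complexes from each compartment in the fed samples. If matrix subunits peak at their own masses, I will request a native separation. Intact particles there would implicate insufficient crosslinking, and I would then test the starvation effect on those complexes using native extracts.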